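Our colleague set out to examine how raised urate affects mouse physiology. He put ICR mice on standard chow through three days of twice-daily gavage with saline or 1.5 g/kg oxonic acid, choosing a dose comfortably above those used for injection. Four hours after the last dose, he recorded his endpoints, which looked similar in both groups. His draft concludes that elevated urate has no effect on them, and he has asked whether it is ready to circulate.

The conclusion is premature, because urate may never have been elevated. This schedule can leave plasma urate near saline values at four hours, and exceeding an injected dose does not guarantee an oral effect. An earlier, brief rise remains possible. Evidence is limited and results conflict across laboratories, so he needs to measure the response himself.

He should first pilot saline, inhibitor, inosine and inhibitor plus inosine, with each compound at 1.5 g/kg per dose. Sampling near one, two, four and eight hours should separate a missed peak from no response. Plasma should go straight into ice-cold 5% perchloric acid and be assayed within a day.

He should expect the combination to reach only about 120 µM. If he prefers to avoid a precursor, he could pilot seven daily oral doses of potassium oxonate at 250 mg/kg. That can work in Kunming mice, although the associated kidney injury could affect his endpoints.

Once a rise is confirmed in the relevant compartment, he can repeat the experiment. With inosine, he should compare the combination against inhibitor alone and use the inosine group to check for precursor effects.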